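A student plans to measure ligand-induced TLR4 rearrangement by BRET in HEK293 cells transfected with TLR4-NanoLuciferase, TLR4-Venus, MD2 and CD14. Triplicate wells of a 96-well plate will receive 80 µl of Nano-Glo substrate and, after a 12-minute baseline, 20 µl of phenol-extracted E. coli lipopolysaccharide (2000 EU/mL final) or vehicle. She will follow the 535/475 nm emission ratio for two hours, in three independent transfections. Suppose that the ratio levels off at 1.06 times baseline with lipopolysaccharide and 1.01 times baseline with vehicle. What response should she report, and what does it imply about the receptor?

The vehicle wells capture drift and the effect of adding liquid, so the ligand-dependent change is 1.06 − 1.01 = 0.05. Phenol-extracted lipopolysaccharide can carry lipoproteins, but these act through TLR2, which HEK293 cells essentially lack, and the signal here comes directly from tagged TLR4, so they are an implausible cause. A small change is expected, since only some receptors meet ligand and form donor–acceptor pairs.

She should report a vehicle-corrected BRET increase of about 5%, with its variation across the three transfections. It implies that lipopolysaccharide brings TLR4's cytoplasmic tails closer together or into a more favourable orientation, consistent with dimer formation or rearrangement of existing dimers.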